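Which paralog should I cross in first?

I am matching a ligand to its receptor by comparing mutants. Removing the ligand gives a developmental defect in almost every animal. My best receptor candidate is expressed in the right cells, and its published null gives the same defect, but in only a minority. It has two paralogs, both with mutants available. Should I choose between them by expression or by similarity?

Best answer: Hold both crosses until you know that the published allele eliminates the protein in your tissue. A little receptor can do much of the normal job, which looks just like redundancy. Years of citations, or a severe defect in another organ, do not exclude that.

Look up the lesion, and be especially wary if it reduces transcription while sparing the coding sequence. Blot the affected tissue at the stage when the defect arises, with wild type and, if possible, a confirmed null to identify background bands. Check the epitope too, since a C-terminal antibody cannot see N-terminal fragments. Measuring mRNA will not settle this.

If doubt remains, delete the coding region and verify that the protein is gone. Then do the deciding experiment: score new allele, published allele, ligand null and wild type together for penetrance and severity. Confirm with a second marker and rescue.

If the new allele matches the ligand null, you need no paralog to explain your data. If it stays milder, cross the paralog mutants to that verified null.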